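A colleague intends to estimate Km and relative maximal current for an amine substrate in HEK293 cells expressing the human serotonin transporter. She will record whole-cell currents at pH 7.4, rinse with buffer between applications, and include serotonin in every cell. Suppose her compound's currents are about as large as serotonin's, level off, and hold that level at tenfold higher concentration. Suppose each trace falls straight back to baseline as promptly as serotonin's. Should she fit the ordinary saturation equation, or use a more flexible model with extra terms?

Steady transporter currents give a meaningful Km when they rise to a plateau as substrate increases. Some high-affinity lipophilic amines break that pattern in cells expressing the serotonin transporter. At pH 7.4 they can give small currents, a bell-shaped curve and a rebound on washing, probably because neutral amine enters the cell, inhibits from inside and leaks out again.

For those compounds, external pH 5.5 can restore saturation. Even there, rebinding can leave a slow tail, so decay has to be tested by switching directly into saturating blocker. Results differ between labs, which makes her own traces the right place to check.

As described, those traces pass. The current is large, survives a tenfold increase in concentration, and ends without a rebound or tail. Staying at pH 7.4 is right for a compound showing no distortion. Acid would have nothing to repair, and it can roughly double the Km she wants to measure. She also isn't assigning a release rate to the washout.

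Her analysis can proceed normally.

1. Subtract the holding current before each application, and average over the same steady portion of every response.
2. Compare serotonin responses at the beginning and end of the recording, so that rundown isn't mistaken for a concentration effect.
3. Divide the compound's responses by the saturating serotonin response from the same cell, which corrects for differences in expression.
4. Fit each cell to I = Imax·c/(Km + c), where c is concentration, retaining the highest concentrations because they define the plateau.
5. Inspect the residuals for systematic departures, then summarize Km and relative Imax across cells with their uncertainty.
6. State the voltage, pH and internal and external ions alongside the estimates.

Extra terms would be poorly constrained by a curve that simply saturates. She should keep her recording conditions and use the ordinary equation.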